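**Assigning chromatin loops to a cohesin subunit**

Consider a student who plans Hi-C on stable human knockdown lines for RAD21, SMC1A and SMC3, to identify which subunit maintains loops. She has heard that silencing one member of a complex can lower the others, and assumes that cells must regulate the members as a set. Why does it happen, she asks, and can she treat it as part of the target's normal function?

All three subunits form one ring, so losing any could weaken loops. Partner depletion does occur: in fly larval motor neurons, Rbp RNAi roughly halves unc-13 mRNA and removes most active-zone Unc-13A. Her explanation is less secure than the effect. Shared regulation is plausible, but so are off-target silencing and genetic background, and cohesin need not follow the fly pattern. She should measure all three transcripts and proteins in every line against matched controls. Wherever a second subunit falls, she should attribute that line's loop changes to a combined perturbation.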